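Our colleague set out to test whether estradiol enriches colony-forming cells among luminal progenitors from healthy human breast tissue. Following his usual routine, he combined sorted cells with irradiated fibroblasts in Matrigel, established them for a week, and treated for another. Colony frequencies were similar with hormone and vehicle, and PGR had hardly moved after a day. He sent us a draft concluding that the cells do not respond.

Irradiated fibroblasts lift progenitor frequency even without hormone, enough to conceal most of a twofold estradiol effect. His conclusion is therefore premature. He should repeat vehicle versus 10 nM estradiol with 50,000 progenitors alone per 50 µL gel, dense enough to sustain them, and reserve fibroblasts for the colony readout. PGR is usually induced, but flat PGR, even alongside flat TFF1, cannot establish unresponsiveness. We recommend reading it with GREB1, H19 and ESR1 at 24 hours and possibly day seven. Experience elsewhere is mixed, so parallel fibroblast-containing gels at equal epithelial density should test our explanation.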